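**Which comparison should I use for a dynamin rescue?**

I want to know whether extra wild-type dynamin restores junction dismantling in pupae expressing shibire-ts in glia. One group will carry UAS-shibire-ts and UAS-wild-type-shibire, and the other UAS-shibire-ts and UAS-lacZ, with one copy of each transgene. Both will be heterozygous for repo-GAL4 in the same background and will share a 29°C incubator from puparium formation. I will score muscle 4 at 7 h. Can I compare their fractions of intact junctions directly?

Yes, compare them directly.

The time to worry about repo-GAL4 is when animals that carry it are judged against animals that lack it. On its own, that driver leaves half or more of muscle 4 junctions standing after 7 h at 29°C, while a UAS-only control looks almost normal. Anyone asking how much arrest shibire causes therefore needs driver-only animals from the start.

Your question is about rescue, and your two groups have the same driver, background and temperature. The lacZ transgene also gives them the same number of UAS constructs. Whatever the driver does, it does on both sides of your comparison, so it cannot create a difference between them. There is nothing to subtract, and this question needs no additional cross.

Rear the groups together at 18°C, shift them as white pupae, and score several animals of each without knowing their genotypes. Calculate the intact fraction for each animal. If it is clearly lower with wild-type dynamin than with lacZ, report that as rescue.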